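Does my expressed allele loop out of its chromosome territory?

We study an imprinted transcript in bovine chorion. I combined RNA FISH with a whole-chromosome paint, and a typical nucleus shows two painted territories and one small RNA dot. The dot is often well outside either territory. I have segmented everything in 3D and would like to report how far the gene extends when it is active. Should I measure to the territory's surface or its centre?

Dots like yours form wherever enough target RNA gathers in a small volume. That happens at a transcribing gene, but it can also happen at a site where released transcripts accumulate. A looped-out gene and a detached pool of RNA would give the same picture, and a chromosome paint does not reveal the individual locus. For now, you can say that the RNA lies outside the territory and that the allele's position is undetermined.

Add a locus-specific DNA probe before measuring any loops.

Begin with structurally preserved cells that have not been denatured. Detect the transcript with a biotinylated probe and tyramide amplification, which leaves a mark that persists through DNA hybridization. Confirm that RNase abolishes the signal and, if possible, process a transcript known to stay at its gene in parallel. Next, permeabilize briefly once more, denature, and apply the locus probe in a separate colour. Record confocal stacks and analyse only nuclei in which both copies appear.

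For every dot, find d = √(Δx² + Δy² + Δz²) between its centre and that of the closer copy, with all axes in micrometres. Define "at the locus" from your resolution. With 0.25 µm sections, three steps give 0.75 µm, and your control transcript should satisfy that limit. Present the spread of distances and the percentage that qualify. Count nuclei with several dots separately, since dots on both copies suggest biallelic expression and trails or distant extras suggest released RNA.

That percentage decides what comes next. If dots reliably accompany a locus, use them to pick the active copy, then measure from its DNA signal to the territory surface. If many stand alone, give up this transcript as a marker, because proximity does not prove origin. A closely linked gene with independently known imprinting may serve, once its RNA passes the same test.

Displacement can affect most of a transcript's dots, but it is thinly documented, and coding status does not by itself predict it. Only a check in chorion will settle your case.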